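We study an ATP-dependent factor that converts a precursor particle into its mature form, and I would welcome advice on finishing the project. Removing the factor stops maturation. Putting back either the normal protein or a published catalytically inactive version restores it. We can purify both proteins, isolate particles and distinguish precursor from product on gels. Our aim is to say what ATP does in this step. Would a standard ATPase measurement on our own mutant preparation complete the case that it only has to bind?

It would not, because a mutant can cleave one ATP and then fail to let go of the products. Such a protein looks inactive in a standard assay but may work normally in a step that happens once per particle. Your rescue shows that the mutant supports maturation and suggests that repeated cycling is unnecessary. To distinguish binding from one cleavage, proceed in this order.

First, read how the mutant was originally tested. Autophosphorylation and steady-state phosphate release can both overlook one turnover. If it has been shown to lack nucleotide binding or single-turnover activity, this concern disappears.

Second, prepare particles arrested before maturation, for example by depleting a late-joining component, and test whether that component must be added back. Particles captured through the mutant may already have reacted.

Third, set up six reactions, giving each protein buffer, ATP or non-hydrolysable AMP-PNP. Begin with 1 mM nucleotide for one hour. Calculate mature/(mature + precursor) and compare each value with its buffer control. If you are scoring RNAs only a few nucleotides apart, trim them with a targeting oligonucleotide and RNase H before running a denaturing gel.

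Fourth, rest your claim about hydrolysis on the analogue. Maturation stimulated by AMP-PNP argues that binding is sufficient. No response could mean either that cleavage is needed or that the analogue is a poor substitute.

Fifth, replace your planned ATPase check with a single-turnover assay on the complex. Use alpha-labelled ATP, denature the sample to free bound nucleotide, and measure ADP/(ADP + ATP) against particles lacking the factor. If you have a good map, also test whether ATP or ADP with a phosphorylated residue fits better.

Finally, measure how much factor stays on the particles relative to a core protein. A mutant that builds up on mature product probably has trouble leaving, which your maturation gel would not reveal.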